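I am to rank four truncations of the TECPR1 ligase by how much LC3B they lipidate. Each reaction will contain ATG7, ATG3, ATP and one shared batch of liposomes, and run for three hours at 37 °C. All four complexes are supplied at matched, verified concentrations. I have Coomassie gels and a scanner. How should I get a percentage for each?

Unequal enzyme input is the obvious worry, but the matched stocks dispose of that.

What bothers me more is that scanning the shifted band would identify my product by a single property, among close chemical relatives. Relatives that share that property become one signal under the familiar name. In beer from fungus-infected malt, an infection marker has exactly the mass of a well-known plant compound, and it takes fragments or retention time to show that they differ. Mobility would be my equivalent of mass. Any companion in the band would raise the score, and a dead truncation could seem partly active.

There is such a companion: ATG7 and ATP produce AMPylated LC3B, which can run alongside LC3B-II but stays in solution. Membrane attachment will therefore be my second property. I'll pellet the liposomes at 180,000 × g for 30 minutes before adding sample buffer, then load equal shares of both fractions. My percentage is 100 times the fast pellet band over all LC3B bands combined. I'll include a no-ATG3 tube, which retains the intermediate that a no-ATP tube would lose.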